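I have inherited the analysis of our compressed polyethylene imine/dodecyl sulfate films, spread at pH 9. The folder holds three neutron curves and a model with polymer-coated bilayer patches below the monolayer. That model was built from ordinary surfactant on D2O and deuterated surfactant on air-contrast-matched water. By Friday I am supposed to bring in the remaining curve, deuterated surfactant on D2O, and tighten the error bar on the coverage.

The natural first move is to fit one coverage to everything. But coverage may depend on isotopic composition, and even 40% in my first two contrasts could be undetectable in the last.

I will simulate each curve upward from zero, where both the patches and their coating are absent. Then I will tie the monolayer, its bound polymer and all thicknesses, while freeing patch and coating fractions per curve, zero included. Only a clear improvement justifies leaving them untied. Zero would mean unresolved, and since film variability could contribute, I would request repeats and ellipsometry for each composition.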